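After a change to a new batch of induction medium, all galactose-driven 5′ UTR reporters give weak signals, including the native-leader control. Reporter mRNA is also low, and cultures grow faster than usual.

The new medium most likely contains glucose, which would both repress GAL transcription and speed growth. It could come from a mix-up, a base that already includes dextrose, or impure galactose.

- Check the labels and test the medium and sugar stock with a glucose-specific assay.
- Split a washed native-leader culture into old medium, new medium and new base with trusted galactose, then read after 4 to 6 hours. Recovery with trusted galactose implicates the sugar, while recovery only in old medium implicates the base.
- Remake it with sugar-free base and 2% filter-sterilized galactose containing no more than 0.01% glucose, and pregrow in 2% raffinose.

Repeat the affected UTR comparisons once the control induces normally.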